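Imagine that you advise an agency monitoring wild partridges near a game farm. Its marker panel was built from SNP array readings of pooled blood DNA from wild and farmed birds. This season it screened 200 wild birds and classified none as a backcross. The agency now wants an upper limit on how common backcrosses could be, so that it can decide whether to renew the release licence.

With no detections, your 95% upper limit is roughly three divided by the product of sample size and detection probability. So everything rests on that probability. Where does it come from? From birds simulated using the pools. Pool measurements add noise and may miss rare shared alleles, pushing the parents apart on paper. Detection then looks too good, and your limit comes out too low. Fresh pools would carry the same fault.

So first type some reference birds both ways, preferably outside the calibration set, and compare panel Fst against an unchanged second population. That gap is what you must remove.

Next, turn zeros into 0.025 and ones into 0.975. For each frequency f, on both sides, draw from Beta(kf, k(1 − f)) with k at 200. Accept the first draw that narrows the distance between populations, because accepting both directions only adds noise. Lower k until Fst has fallen by at least your gap.

Now simulate detection and recompute the limit. Tell the agency that this precaution has been evaluated only with simulated hybrids, and that known crosses would test it.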